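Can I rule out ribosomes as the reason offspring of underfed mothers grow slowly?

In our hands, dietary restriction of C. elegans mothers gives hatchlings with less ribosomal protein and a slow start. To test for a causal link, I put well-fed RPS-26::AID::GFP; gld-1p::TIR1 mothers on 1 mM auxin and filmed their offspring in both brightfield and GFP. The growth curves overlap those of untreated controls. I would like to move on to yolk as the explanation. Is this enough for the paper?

Best answer: Replace the driver with sun-1p::TIR1 before ruling anything out. With gld-1p, hatchlings can have normal RPS-26 even after maternal exposure to 1 mM auxin. You have probably compared two groups with equal protein, which says nothing about whether a shortage slows growth. Your existing GFP frames will tell you.

Here is how to run the test.

1. Make the tagged gene and sun-1p::TIR1 homozygous. This driver works in the germline and early embryo. The ubiquitous eft-3p also works, but it affects growth less and depletes the mother's soma.
2. Grow mothers without auxin to L4, then move them to 250 µM IAA for 24 hours at 25°C. Use untreated mothers of the same strain as controls, since the tag slightly reduces body size.
3. Place 1.5- to 2-fold embryos in individual auxin-free chambers with plenty of food, and image every 10 minutes. Plan on about 100 animals per condition over three experiments.
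4. At hatching, divide background-subtracted fluorescence by body area and normalize to controls. Titrate around 250 µM until the reduction is 10-15%, similar to that from maternal dietary restriction.
5. Estimate volume V from straightened outlines, assuming rotational symmetry. Apply a three-point median filter and obtain d(ln V)/dt by robust regression over roughly 2.5-6 hours after hatching. Later endpoints can miss the effect because the larvae largely recover during L1.
6. Check that dimmer individuals tend to grow more slowly, expecting a loose correlation, and that fluorescence and growth recover together.

Slower early growth would show that a deficit of this size can contribute to your dietary effect, without excluding yolk. It would not separate reduced maternal loading from degradation in the embryo. The evidence against gld-1p is thin and covers only this protein, so report your own hatchling measurements for both drivers.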